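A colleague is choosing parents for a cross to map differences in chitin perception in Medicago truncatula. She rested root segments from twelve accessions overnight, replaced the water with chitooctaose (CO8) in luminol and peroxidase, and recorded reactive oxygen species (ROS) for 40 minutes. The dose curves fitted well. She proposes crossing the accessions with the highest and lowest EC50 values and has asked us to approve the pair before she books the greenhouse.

The CO8 sat unprotected with living roots, which secrete chitinases. Medicago can cut about half of it into weaker elicitors within 10 minutes. An accession with a high EC50 may therefore simply digest CO8 faster, and the cross could end up mapping degradation.

Before choosing parents, she should repeat the curves with a 30-minute pretreatment in 1 mM acetazolamide, a chitinase inhibitor, and include it at 1 mM in the CO8 mixture too. Tissue keeps releasing enzymes, so protection must last through the reading. Slowing the loss strengthens the ROS burst and makes calcium responses quicker and more sensitive.

Each accession also needs a solvent-only curve at matching DMSO and pH. She should subtract each curve's own CO8-free blank, fit separate maxima, and report both EC50 values.

A pair that still differs under inhibition is the better choice. Protection is partial and the size of any ROS EC50 shift is unknown, so she should also compare CO8 loss from the candidates' bathing solutions by MALDI-TOF mass spectrometry.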